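Sequence typing is used to confirm that Staphylococcus aureus recovered from a mouse is the strain administered. Because it reads just seven conserved genes, the animal's own bacteria can qualify, inflating apparent colonisation.

RNA tests on selected organs are used to confirm that Ucp1-CreERT2 deletes genes only in brown fat. They miss its activity in the brain's tiny choroid plexus. Each check reassures without examining the alternative that matters.

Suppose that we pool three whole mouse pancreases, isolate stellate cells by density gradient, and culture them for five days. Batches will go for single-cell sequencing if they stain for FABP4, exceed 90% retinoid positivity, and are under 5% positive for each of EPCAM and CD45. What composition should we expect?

A checklist cannot reveal an unlisted cell that meets it. Retinoid and FABP4 can be shared, like a sequence type, while EPCAM and CD45 cover only expected suspects, like the organ survey. Surface mesothelium escapes both kinds of check, so expect fewer stellate cells than the checklist implies.

A passing batch can be only half stellate-type fibroblasts and about a third mesothelium. These proportions rest on little evidence, so measure each batch.

1. At harvest, count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells.
2. Compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR.
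3. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells.
4. Retest, provisionally aiming for at least 90% SCA1-positive and under 5% GPM6A-positive cells.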